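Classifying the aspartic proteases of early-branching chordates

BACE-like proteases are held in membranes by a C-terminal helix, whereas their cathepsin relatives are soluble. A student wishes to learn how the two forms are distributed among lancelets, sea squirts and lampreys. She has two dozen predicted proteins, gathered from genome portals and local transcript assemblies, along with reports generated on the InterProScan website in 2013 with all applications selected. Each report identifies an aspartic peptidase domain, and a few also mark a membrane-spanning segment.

The natural first move is to count every protein without a marked segment as soluble. Reports of this age cannot support that inference. For queries identical to a UniProt entry, the website could deliver normal domain matches while giving no sign that transmembrane predictions had been left out. Changing a single residue recovered them. The omission was ascribed to licensing, and probably arose because recognized sequences were answered from stored matches. Anchors can thus appear to have been lost in whichever species were already in the database.

First, regard every possible UniProt match as at risk, including sequences from genome portals. Keep its domain annotation, but list its negative helix result as undetermined. Distrust missing signal peptides too.

Second, and most importantly, analyze the original sequences directly with TMHMM and SignalP.

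Third, where InterProScan is the only option, make it calculate afresh. Switch off precalculated lookup, and verify that any local installation contains both predictors. If lookup cannot be disabled, make one conservative replacement in a spare copy, far from the termini, hydrophobic stretches and catalytic aspartate motifs. This preserves numbering and should scarcely affect the prediction. Renaming the sequence does not work. Document the replacement, and build alignments and trees from the original.

Fourth, submit an established membrane protein, such as mouse BACE1 from UniProt, in native and substituted forms. A helix found only after substitution shows that the workaround is needed. This control matters because the fault is known from limited observation and may not affect other versions.

Fifth, establish from homologs and transcripts that both ends are complete. Anchored BACE-like enzymes are roughly 100 residues longer than cathepsins, so a BACE-like protein of cathepsin length may be truncated.

Finally, consider position. A C-terminal helix following the catalytic domain favors anchoring, while an N-terminal one may be a signal peptide. A protease qualifies as "predicted soluble" only when the predictor has demonstrably examined its full sequence and found no anchor.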